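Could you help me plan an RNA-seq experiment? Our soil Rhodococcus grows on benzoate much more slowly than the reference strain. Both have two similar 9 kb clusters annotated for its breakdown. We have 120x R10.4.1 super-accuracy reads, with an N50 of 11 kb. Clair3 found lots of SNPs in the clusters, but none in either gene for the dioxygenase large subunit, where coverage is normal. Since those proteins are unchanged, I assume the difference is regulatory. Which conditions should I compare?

First find out whether those proteins really are unchanged, because your experiment rests on it. Long, similar clusters with many SNPs can attract each other's reads. The resulting blend of bases may make Clair3 omit a true substitution, even between correct calls and at normal coverage. Here is my plan, starting with the data you already have.

1. Mark the repeat boundaries. Compare the reference with itself using `nucmer --maxmatch --nosimplify` and `show-coords -rTH -I 60`. Drop each region's match to itself and merge what remains.
2. Measure variant density in 100 bp windows against the rest of the genome. Add pileup differences that were never called, or you will underestimate it.
3. Get base counts for every position in both clusters. An unchanged gene should show almost entirely reference bases. Be wary of splits much larger than those in single-copy genes, especially when one base matches the other cluster.
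4. Call again with Medaka, matching its model to your basecaller. It may restore missing variants, though there is little evidence on how reliably. Another caller's silence would tell you little, as most are vulnerable in the same way.
5. Put most of your effort into separating the clusters. Select reads that continue well into unique DNA, ideally on both sides, or assemble de novo across each cluster. Count the qualifying reads, since an 11 kb N50 does not mean that most span 9 kb plus flanks. Check that the splits resolve, then translate each consensus and compare it with the reference. Persistent splits would make me check copy number and culture purity.
6. Let that result choose the experiment. If amino acids differ, test them by complementation first. If the proteins match, compare both strains on benzoate and a control carbon source, with biological replicates at matched growth phase. If too few reads qualify, call the genes unresolved and obtain longer reads before paying for RNA-seq.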